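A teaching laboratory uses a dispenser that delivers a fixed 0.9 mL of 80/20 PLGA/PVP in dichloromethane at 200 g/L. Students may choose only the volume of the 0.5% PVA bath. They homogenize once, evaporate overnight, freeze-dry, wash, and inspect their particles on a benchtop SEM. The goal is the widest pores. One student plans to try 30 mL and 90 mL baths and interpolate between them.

**Question 1. What will the student's plan miss?**

It will miss the peak. Changing the bath changes the oil-to-water ratio just as changing the oil does. Her baths give 3% and 1% v/v, where pores tend to be small or absent and submicron, respectively. Micron-scale pores arise between them, at about 2–2.5%, which interpolation cannot reveal.

**Question 2. Should she simply use enough water to dissolve all the dichloromethane?**

No. With a solubility of roughly 1–1.5%, that calls for at least 60–90 mL, which is too dilute. The best ratio lies modestly above saturation. She should start from bath volume = oil volume ÷ 0.02, giving 45 mL.

**Question 3. How can she confirm her choice?**

She should use baths of 60, 45, 36 and 30 mL, corresponding to 1.5, 2, 2.5 and 3%, and measure pores on several particles from each. FTIR will show whether the PVP is gone. Confirmation matters because the optimum has little evidence behind it, and bath size can also alter mixing and evaporation.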